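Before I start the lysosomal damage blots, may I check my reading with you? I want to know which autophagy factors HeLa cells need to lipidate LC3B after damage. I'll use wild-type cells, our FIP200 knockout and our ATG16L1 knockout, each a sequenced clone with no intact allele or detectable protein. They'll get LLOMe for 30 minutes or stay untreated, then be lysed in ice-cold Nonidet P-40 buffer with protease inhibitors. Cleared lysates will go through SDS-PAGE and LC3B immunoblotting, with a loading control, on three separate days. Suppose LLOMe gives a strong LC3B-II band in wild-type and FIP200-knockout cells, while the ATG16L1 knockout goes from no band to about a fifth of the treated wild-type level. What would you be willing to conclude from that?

The band in the ATG16L1 knockout stands out, since canonical autophagy and V-ATPase-driven lipidation both need that protein. Could it be leftover ATG16L1 activity? With no intact allele, no detectable protein and no basal LC3B-II, that is unlikely. Damaged lysosomes can also recruit TECPR1, which partners ATG5–ATG12 in place of ATG16L1, so a small induced band makes biological sense.

If it holds on all three days, I would conclude that FIP200 is dispensable for this response, that most lipidation requires ATG16L1, and that a smaller ATG16L1-independent route exists, giving roughly a fifth of the wild-type signal. TECPR1 is the likely candidate, although naming it would take a double knockout.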